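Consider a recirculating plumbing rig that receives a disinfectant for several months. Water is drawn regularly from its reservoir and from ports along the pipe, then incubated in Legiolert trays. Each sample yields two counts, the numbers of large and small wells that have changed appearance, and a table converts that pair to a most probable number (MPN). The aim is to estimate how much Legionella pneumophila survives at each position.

Suppose the water holds L culturable target organisms per milliliter, plus F others that produce the same signal. If both are distributed randomly and grow independently, a well of volume v turns positive with probability

P = 1 − exp[−(L + F)v].

The table therefore estimates L + F. Dilution shrinks both terms, and a blank contains neither. Because colonization is local, F can be negligible in the reservoir yet saturate one port's trays repeatedly.

Recovering L thus requires identifying the growth in every tray. Before disposal, sample positive wells of both sizes at random under BSL-2 containment and run species-specific PCR.

If a fraction p of positives is true, n wells all confirm with probability about p^n. Setting this to 0.05 gives the one-sided 95% lower bound, 0.05^(1/n), or 74% for ten.

When all confirm, report the MPN with n. Otherwise, test the remaining positives and recompute from confirmed large and small counts, or declare the tray unquantifiable. Scaling MPN by p fails because P is nonlinear in concentration, and saturation sets no upper limit. Only confirmed estimates can measure disinfection.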